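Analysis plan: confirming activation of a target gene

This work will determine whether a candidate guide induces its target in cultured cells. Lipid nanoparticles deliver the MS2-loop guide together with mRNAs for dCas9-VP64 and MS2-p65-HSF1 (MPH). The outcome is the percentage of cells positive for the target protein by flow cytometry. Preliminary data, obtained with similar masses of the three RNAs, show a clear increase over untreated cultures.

Such increases can come from targeting or from excess MPH acting independently of the guide, so the preliminary data will be considered inconclusive. We will begin at 0.8 : 0.00625 : 1 by mass (dCas9-VP64 : MPH : guide), a ratio that needs local confirmation. With dCas9-VP64 at 80 ng and guide at 100 ng per 100,000 cells, separately packaged MPH will span 0.1 to 100 ng, plus zero. Every dose will include a scrambled MS2-loop control. The guide will be judged at the lowest dose where targeting minus scrambled positivity approaches its maximum and scrambled remains near untreated levels.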